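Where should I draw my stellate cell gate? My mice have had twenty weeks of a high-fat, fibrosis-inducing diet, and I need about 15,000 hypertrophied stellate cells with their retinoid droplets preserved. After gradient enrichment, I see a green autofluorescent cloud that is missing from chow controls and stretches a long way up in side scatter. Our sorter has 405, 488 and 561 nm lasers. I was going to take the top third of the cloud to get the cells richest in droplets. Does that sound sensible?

Take the middle of the scatter range and put a ceiling on it. Droplets do scatter light, but the most granular green events mostly come out opaque, glowing all over instead of in separate droplets. A fluorescence purity check will pass them anyway.

Switch side scatter to linear so you can tell the medium band from the high one. Read it off your 561 nm laser if there is a detector for that, which keeps 488-excited droplet fluorescence out of the signal. Set the green threshold above your chow controls and the dim events. Sort a sample of each band, examine 100–200 cells apiece in phase contrast and green fluorescence, and place the ceiling where opaque cells become the majority. Don't borrow anyone's channel numbers, since they won't transfer, and the evidence covers just one diet and sorter.

Even then, expect roughly half to be intact. Divide your target by intact fraction times recovery: if yours were 0.5 and 0.6, you would need 50,000 events. Use the cells that day.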